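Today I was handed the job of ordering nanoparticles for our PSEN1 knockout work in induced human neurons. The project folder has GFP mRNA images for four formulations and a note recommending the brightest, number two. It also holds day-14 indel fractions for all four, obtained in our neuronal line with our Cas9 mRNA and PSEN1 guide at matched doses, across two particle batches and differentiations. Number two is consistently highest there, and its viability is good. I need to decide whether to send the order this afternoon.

I would hesitate if the images were all I had. Particles that deliver a short reporter well can fall behind when loaded with a long Cas9 transcript and a guide, so I would have to compare editing before dropping the dim ones. Here, though, the folder already contains that comparison for every candidate, with our cargo in our cells, and the lead held with fresh batches. My choice does not depend on predicting editing from brightness. Another pilot would only repeat finished work, so I will order number two today.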